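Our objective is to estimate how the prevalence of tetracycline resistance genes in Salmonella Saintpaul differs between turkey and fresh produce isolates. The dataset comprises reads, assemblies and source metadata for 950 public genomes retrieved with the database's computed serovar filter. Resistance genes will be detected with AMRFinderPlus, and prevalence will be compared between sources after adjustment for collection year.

Serovar membership will be established before genes are counted. Precomputed calls can differ from a fresh run of the same software, largely in one direction. Even a few percent of another serovar could distort our comparison if concentrated in one source. How often this affects Saintpaul is uncertain.

1. Every isolate will be typed locally with SeqSero2, bettercallsal and SISTR. Disagreements with the stored name will be grouped by alternative serovar and antigen, with incomplete formulas tallied separately.
2. Samples with multiple bettercallsal serovars and SISTR quality warnings will be withheld as probable mixtures.
3. Each disputed locus (fliC, fljB or rfb) will be placed in a tree with undisputed Saintpaul and references for the alternatives. Core genome MLST (cgMLST) profiles and pangenome content will be clustered separately.
4. A group will be excluded when local calls, the tree and clustering all contradict its stored name. A cgMLST label of Saintpaul will not rescue it, because that label only identifies the nearest reference.
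5. Groups distinguished only by genome similarity will remain unresolved. The resistance model will be fitted with and without them.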